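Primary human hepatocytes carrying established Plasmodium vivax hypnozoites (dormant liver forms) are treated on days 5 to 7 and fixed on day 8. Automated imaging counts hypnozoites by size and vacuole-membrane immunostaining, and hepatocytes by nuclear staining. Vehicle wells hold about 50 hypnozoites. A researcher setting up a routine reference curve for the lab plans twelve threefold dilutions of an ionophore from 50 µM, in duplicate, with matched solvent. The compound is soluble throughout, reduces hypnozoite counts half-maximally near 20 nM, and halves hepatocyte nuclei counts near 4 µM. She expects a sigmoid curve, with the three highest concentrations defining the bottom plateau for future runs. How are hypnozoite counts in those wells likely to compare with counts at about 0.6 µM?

The three highest concentrations are 50, 16.7 and 5.6 µM, all above the level that halves hepatocyte nuclei. The 0.6 µM wells are about thirty times above the antiparasitic midpoint and sixfold below the toxic one. With a Hill slope near one and a full effect, they should hold only one or two of the original 50 hypnozoites. Precipitation and solvent effects are covered, so the question is whether the toxic wells stay equally empty.

The assay counts small, stained vacuoles, whether the parasites inside are alive or dead. For the count to fall, a parasite must lose its staining or leave the well. At 0.6 µM, a largely healthy hepatocyte has up to three days to dismantle a damaged parasite and its vacuole membrane. At much higher concentrations, an ionophore can rapidly collapse the host's ion gradients, including the lysosomal acidity needed for digestion. The parasite may then die but remain in place, ready to be fixed and counted.

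Detachment works the other way, since lost hepatocytes take their parasites with them, and it could empty the 50 µM wells. However, a substantial fraction of nuclei should remain at 5.6 µM, and loss of nuclear staining does not guarantee loss of vacuole antigen. If just a fifth of the original hypnozoites remained recognisable, that would give ten objects, well above the expected floor. Shrunken schizonts, if present, could also enter the size gate. Dividing by nuclei would only magnify any rise.

I therefore expect counts in at least some of the top wells to be higher than at 0.6 µM, giving an upturn that would not indicate survival, although its size depends on unmeasured cell retention. She should define the bottom plateau from concentrations around 0.2 to 0.6 µM, provided nuclei counts there match vehicle, and exclude the cytotoxic wells from the reference fit.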